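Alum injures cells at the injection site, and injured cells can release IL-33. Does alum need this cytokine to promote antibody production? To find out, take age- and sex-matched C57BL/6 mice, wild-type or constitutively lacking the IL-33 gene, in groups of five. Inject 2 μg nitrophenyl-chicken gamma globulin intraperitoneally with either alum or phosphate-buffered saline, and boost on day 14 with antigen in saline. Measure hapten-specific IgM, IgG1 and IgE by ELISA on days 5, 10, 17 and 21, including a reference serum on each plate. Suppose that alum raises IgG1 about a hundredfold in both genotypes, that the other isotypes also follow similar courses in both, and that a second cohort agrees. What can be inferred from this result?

A knockout tests whether a response can occur without a gene's product. These mice have no IL-33 to release, however many cells alum injures. The saline groups establish each genotype's baseline, so the relevant comparison is the size of alum's enhancement in each. If that enhancement required IL-33, it would shrink sharply or disappear in the knockouts.

Instead, IgG1 rises about a hundredfold in both, the other isotypes agree, and the result repeats. Groups of five could miss a modest difference, but they would not conceal the loss of so large an effect. Might lifelong deficiency have allowed another pathway to compensate? That is possible, and would matter to a claim that IL-33 never contributes in normal mice. It would still mean that alum can work fully without it.

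IL-33 is therefore not required for alum to enhance primary or boosted hapten-specific antibody responses with this antigen, route and schedule. Alum may well release the cytokine, but other signals are sufficient for its adjuvant effect on these antibodies.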